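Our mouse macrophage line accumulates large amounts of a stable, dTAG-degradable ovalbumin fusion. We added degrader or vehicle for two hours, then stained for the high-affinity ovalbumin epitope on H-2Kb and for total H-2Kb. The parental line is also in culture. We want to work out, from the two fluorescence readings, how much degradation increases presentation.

Write total Kb as T = E + R, where E is epitope complexes and R is all others. Constant T requires each new complex to displace another. But peptide supply can limit Kb export and stability, so destroying hours of accumulated antigen can add complexes, raising T. If E rises f-fold and T rises g-fold, E/T rises only f/g-fold. Therefore report E, minus stained parental background, separately from T. Test specificity with H-2Db and degrader-treated parental cells, which should stay flat. Evidence for rising totals comes from one cell line, so measure g yourself.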